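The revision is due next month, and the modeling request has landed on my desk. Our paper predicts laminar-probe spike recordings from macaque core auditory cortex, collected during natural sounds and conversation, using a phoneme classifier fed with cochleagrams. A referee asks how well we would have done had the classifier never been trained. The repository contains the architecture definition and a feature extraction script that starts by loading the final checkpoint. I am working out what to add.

The script always loads the checkpoint, so any control made downstream inherits the trained weight scale and any stored normalization statistics. Adding a shuffle there would be easy, but it would not recreate a classifier that had never learned. Large weights in the wrong places can lose information about the sound, and our training effect would swell accordingly.

I need a path that skips loading altogether and keeps the constructor's default initialization. I will run it with five seeds on the same cochleagrams.

Those cochleagrams also give me a sanity check. Regressed directly against spiking with our existing lags, they should perform about as well as the first untrained layers. Should the layers lag badly, I will examine their activations for silence or saturation.

The referee gets the trained score, the re-initialized score and their difference. I will add whichever spectrogram baseline wins on validation data, trying log-mel as well as the cochleagram.

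I cannot assume shuffling hurts this particular architecture, as the evidence is slim. If I include it, I will list re-initialized minus shuffled separately, as an effect of the control.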